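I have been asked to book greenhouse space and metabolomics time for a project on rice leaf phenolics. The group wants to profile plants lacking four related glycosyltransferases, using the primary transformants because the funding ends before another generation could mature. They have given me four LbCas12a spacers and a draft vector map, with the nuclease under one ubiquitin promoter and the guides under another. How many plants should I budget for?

Only plants with both alleles disrupted in all four genes are worth profiling, so my budget depends on the construct. The map shows a compact repeat-spacer array with ribozymes only at its ends. Cas12a can process that, but even with its own strong promoter I should expect only a minority of lines to be biallelic throughout.

Before booking anything, I will ask for a rebuild. Each guide becomes a hammerhead-crRNA-HDV unit, and the four units are joined by Golden Gate under a dedicated maize ubiquitin promoter. That combination can approach complete biallelic editing. Moving those units onto the nuclease transcript would lose much of the benefit.

The evidence covers few guide sets, with callus at 32 °C, and labs disagree, so I will check our first regenerants by amplicon sequencing. If a fraction f is biallelic everywhere, I need ln(0.05)/ln(1-f) lines, rounded up, for a 95% chance of one usable plant. That means 14 lines if f is 0.2, or two if it is 0.9. Metabolomics replicates will require more.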